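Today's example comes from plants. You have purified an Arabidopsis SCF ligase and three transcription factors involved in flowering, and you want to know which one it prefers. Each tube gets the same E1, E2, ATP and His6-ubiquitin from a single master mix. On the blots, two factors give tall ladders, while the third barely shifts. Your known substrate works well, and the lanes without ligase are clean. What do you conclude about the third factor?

Most of you would repeat the assay, then call it a poor substrate. But His6 on ubiquitin can strongly suppress modification of one substrate while sparing another. Repeats preserve that bias, and your positive control may simply be spared. So run the third factor and a strong one with equal concentrations of tagged or untagged ubiquitin, changing nothing else, and blot for the substrates. If only the third improves, redo the ranking with untagged ubiquitin. Evidence on how often this happens is thin, so test before you conclude.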